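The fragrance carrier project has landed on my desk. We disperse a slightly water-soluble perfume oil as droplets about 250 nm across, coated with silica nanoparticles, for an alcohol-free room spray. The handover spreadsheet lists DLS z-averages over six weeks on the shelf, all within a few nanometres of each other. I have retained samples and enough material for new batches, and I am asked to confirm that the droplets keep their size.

The oil's solubility bothers me, because it allows Ostwald ripening. DLS views all sizes together, and its z-average can sit still while a coarse fraction develops. That behaviour is known from a few copolymer-stabilised emulsions, so with silica I must test for it.

What I need most is the width of the distribution, from a technique that separates sizes. I'll make replicate batches and run analytical centrifugation on day zero and weekly, beginning at 1% v/v in 2 mm cells and stepping from 500 to 4000 rpm.

Diameter follows from d = √[18ηv/(Δρa)], with η the water's viscosity, v the migration speed, Δρ the density difference and a the centrifugal acceleration. Silica is dense, so I must check whether the coated droplets rise or sink, and distrust absolute sizes.

I'll overlay volume-weighted cumulative curves and compare shifts in standard deviation, mean and coarse tail with replicate scatter. Today I can see whether the archived polydispersities rose and put the retained samples under the microscope. My confirmation will have to wait.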